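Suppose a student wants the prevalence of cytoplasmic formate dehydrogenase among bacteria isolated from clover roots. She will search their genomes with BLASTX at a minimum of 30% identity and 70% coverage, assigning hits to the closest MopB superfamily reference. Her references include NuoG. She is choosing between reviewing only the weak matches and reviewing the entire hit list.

**1. What would most people try first, and is it enough?**

Most would review only weak matches. However, a strong score cannot guarantee a required residue. Apparent NuoG subunits of complex I lack the metal ligand yet can be assigned to formate dehydrogenase, even with NuoG references available. The evidence is limited, and how often this happens is unsettled.

**2. What should the review involve?**

She should translate the hits, align them with references, and put aside sequences incomplete between the N-terminal iron-sulfur cluster and the ligand site. A script then reads that site for the family's own ligand, here cysteine or selenocysteine, with in-frame UGA provisionally accepted. Rare failures are dropped. Frequent failures call for examining the genes around a few dozen. Beside formate dehydrogenase partners or selenocysteine machinery, she rechecks translation and alignment. Beside nuo genes, she excludes the hits, tries more diverse references, and counts again.

**3. Which option should she take?**

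The improvement in accuracy is not established, but scripting makes the check cheap. She should review the entire list before calculating prevalence.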